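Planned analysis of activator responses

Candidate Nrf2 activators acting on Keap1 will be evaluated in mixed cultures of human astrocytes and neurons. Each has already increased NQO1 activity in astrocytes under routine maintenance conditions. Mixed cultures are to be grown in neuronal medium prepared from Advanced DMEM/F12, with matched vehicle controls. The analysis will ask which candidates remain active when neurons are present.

No candidate will be declared inactive until the medium has been checked. This base can elevate astrocytic Nrf2 by itself, leaving effective drugs at roughly vehicle level. We will first measure vehicle and reference-activator responses in astrocytes alone across maintenance medium, neuronal medium and Neurobasal/B-27. Elevated vehicle activity with lost induction will trigger a change of base before any supplement removal or added replication. Neurobasal/B-27 will be tried first. Its supporting evidence is modest, so neuronal differentiation and induction must be demonstrated in mixed cultures before candidates are compared.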